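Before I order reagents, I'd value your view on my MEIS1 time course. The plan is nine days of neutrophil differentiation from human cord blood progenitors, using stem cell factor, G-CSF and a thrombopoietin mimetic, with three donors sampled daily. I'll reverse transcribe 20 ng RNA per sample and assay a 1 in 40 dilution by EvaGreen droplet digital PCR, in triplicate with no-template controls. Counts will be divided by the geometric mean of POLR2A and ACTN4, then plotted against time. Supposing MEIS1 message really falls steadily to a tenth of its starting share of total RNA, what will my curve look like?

The obvious expectation is a steady decline to about a tenth of the starting ratio, since droplet counts are proportional to message and the dilution cancels out.

What could undo that is the denominator. Differentiating neutrophils remodel their transcription and cytoskeleton, so might POLR2A and ACTN4 move too? They could, but to flatten your curve their geometric mean would have to fall tenfold as a share of total RNA, in step with MEIS1. That is a lot to ask of two broadly expressed genes with unrelated jobs. A twofold change in one shifts the mean only about 1.4-fold, putting your endpoint at roughly 0.07 or 0.14. Even both halving would leave a fivefold fall. And with 20 ng going into every reaction, any large drift would show in your raw reference counts.

So the obvious reading holds. Scaled to day zero, each donor's curve should fall steadily from 1 to around 0.1 by day nine, with somewhat more relative scatter late on as positive droplets become fewer. I'd order the reagents.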